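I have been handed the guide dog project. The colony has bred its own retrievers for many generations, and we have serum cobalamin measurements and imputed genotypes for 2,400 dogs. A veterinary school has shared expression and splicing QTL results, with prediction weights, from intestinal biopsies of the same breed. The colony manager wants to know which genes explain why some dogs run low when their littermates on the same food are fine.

A quick gene list built on the default additive GWAS could omit the very loci I am after. In a closed colony, low cobalamin may require two copies of an allele. At an allele frequency of 0.2, additive coding would keep only about a third of that chi-square signal.

My instinct says that S-PrediXcan needs additive statistics because its weights count alleles. But a carrier can missplice some transcripts and stay healthy, so dosage weights and a recessive test can mark the same haplotype. I can combine them as an approximation.

I will fit the kinship mixed model with 0/1/2, 1/0/0 and 0/0/1 codings, requiring minor allele and tested homozygote frequencies above about 0.5%. For each variant I will take the recessive result with the smaller P value, negating 1/0/0 effects. Wherever recessive peaks beat additive ones, the full recessive statistics go into both S-PrediXcan and coloc.abf, for introns as well as genes.

Picking between codings flatters significance. I will therefore inspect off-peak inflation and report only Bonferroni-significant candidates with PP.H4 above 0.8.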